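Does an overproduced protein obey its usual controls? Overexpressed TRPM6/TRPM7 ion channels reportedly keep conducting in magnesium-ATP, yet the same compound substantially inhibits native channels in mouse trophoblast stem cells. The reason is unknown, but the pattern is widespread: regulation that operates at natural abundance can disappear from view at high abundance.

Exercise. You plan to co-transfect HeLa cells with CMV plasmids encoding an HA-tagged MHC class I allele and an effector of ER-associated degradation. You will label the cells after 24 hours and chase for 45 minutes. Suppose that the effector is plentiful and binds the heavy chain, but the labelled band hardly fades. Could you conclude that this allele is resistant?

Solution. The heavy chain, like the channel, is being judged at an artificial level, and degradation takes the place of inhibition as the control that may be hidden. Survival will tend to read high, so a sensitive allele could give this very result.

Resistance is therefore unproven. A CMV-driven substrate can persist while bound to its effector, probably because the cell has too few ubiquitination and extraction factors for the load. Repeat with the heavy chain under the weaker SFFV U3 promoter. Test 50 to 500 ng per well of a six-well plate at equal total DNA, and work low enough that the fraction remaining levels off. Vary the effector only afterwards, and call the allele resistant only if it survives while a known sensitive one is destroyed.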